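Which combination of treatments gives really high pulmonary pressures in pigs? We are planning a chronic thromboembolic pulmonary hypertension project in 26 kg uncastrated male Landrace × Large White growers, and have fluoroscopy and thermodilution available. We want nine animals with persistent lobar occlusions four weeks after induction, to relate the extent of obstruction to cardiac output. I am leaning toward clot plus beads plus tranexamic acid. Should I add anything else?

You can drop all three, because long silk suture does this unaided in your kind of pig. It forms plugs with fibrin in the big pulmonary branches. Four weeks after the final dose they are still occluded, cardiac output is down and mean pulmonary pressure sits at about 50 mmHg. Your beads would also add small-vessel blockage that is hard to score on an angiogram.

Buy size 0 silk and cut it at 15 cm. Keep the pig on room air with normal carbon dioxide, and use a 10 mL syringe of saline to push single strands through a sheath in the pulmonary artery. Reckon on 15–30 each time. Do the left side, the right a week later, and the left a week after that, leaving the right cranial lobe artery alone.

Quit for the day when mean pulmonary pressure tops 40 mmHg the first time, 45 the second and 50 the third. Quit earlier if thermodilution output falls, mean systemic pressure dips below 60 mmHg or angiography shows total occlusion. Induction can still cost you roughly a quarter of the pigs, so start twelve to finish with about nine.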